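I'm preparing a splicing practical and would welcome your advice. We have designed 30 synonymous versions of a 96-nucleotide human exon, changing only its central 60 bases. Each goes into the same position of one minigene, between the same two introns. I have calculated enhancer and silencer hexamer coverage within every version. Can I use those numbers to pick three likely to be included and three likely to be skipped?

Yes. Coverage within an exon can mislead when candidates come from different genomic surroundings, because a favorable value may merely reflect the region. That is when you score each against its own flanks. Your versions all share their introns, so that adjustment would use one baseline and could not improve the order for either motif list.

Sort by the coverage you already have. Choose three enhancer-rich, silencer-poor versions and three with the reverse pattern. Check that the changes create no new splice sites, then measure inclusion by RT-PCR alongside the original.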